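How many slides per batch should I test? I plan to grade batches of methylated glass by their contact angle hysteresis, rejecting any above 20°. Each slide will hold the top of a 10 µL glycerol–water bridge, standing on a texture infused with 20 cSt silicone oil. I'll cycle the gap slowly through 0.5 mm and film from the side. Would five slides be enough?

Best answer: Before counting slides, notice that your test connects the specimen, through a liquid, to a reservoir of lubricant. Lubricant can travel over a liquid's surface, and on a solid that it only partly wets, it probably collects in a rim that holds the contact line back. The test then changes what it measures.

Here the oil can cloak the bridge and reach every slide. Glass with a dry range of about 14° will sweep about 30°, so you would reject good batches, however many slides you averaged.

The transferred oil roughly doubles the angle range and removes the advancing and receding plateaus. The infused end does nearly all the sliding, while the glass end mostly changes its angle. Grade the batches by cycling the volume of a sessile drop on slides that have never met oil, and choose your replicate number from the scatter in those readings. To check the bridge rig, repeat that measurement on a spare slide after oil has reached it. A wider range indicates pinning, and dyed oil will let you confirm the transfer.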